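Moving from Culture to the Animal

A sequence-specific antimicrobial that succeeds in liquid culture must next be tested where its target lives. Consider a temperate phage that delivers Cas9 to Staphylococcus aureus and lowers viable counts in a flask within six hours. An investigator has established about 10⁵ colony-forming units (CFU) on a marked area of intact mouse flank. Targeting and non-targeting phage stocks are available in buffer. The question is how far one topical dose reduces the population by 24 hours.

Apply the phage in a hydrogel that keeps the flank moist for the hours that killing takes. A small volume of buffer evaporates in roughly a quarter of an hour. Even if phage DNA has entered by then, dry bacteria probably express Cas9 and its guide poorly, so a large dose can appear inert.

Use a sterile aqueous gel, free of antimicrobials and verified harmless to phage and host. The dose equals the multiplicity of infection times the CFU at treatment. At a multiplicity of 500, this site needs 5 × 10⁷ particles, or 10 µL at 5 × 10⁹ per mL, freshly blended with about 40 µL of gel. Spread it across the anesthetized animal's patch and leave it wet. Establish beforehand that moisture lasts about six hours, increasing the gel in all groups if necessary.

Because moisture alters growth, include both gel alone and non-targeting phage in gel. Killing is mean log₁₀ CFU (non-targeting) minus mean log₁₀ CFU (targeting).

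Support for this practice is narrow, and improved contact may contribute. Parallel buffer groups test the vehicle's effect.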